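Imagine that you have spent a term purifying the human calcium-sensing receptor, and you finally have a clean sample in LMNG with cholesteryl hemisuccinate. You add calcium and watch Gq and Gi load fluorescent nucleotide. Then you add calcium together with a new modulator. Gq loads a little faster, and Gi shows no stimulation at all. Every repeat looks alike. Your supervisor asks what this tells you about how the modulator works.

Most of you would answer that it selects a conformation that rejects Gi. But consider what surrounds the protein. A micelle, even one containing a cholesterol analogue, may shift the balance of active states or destabilize the receptor. One response can vanish while all the rest look fine. Repeating the assay simply repeats the micelle.

So you change the surroundings. Put half your sample into lipid, say 12% bicelles of DMPC and CHAPSO at 2.8 to 1. Keep both halves well below the temperature at which binding activity decays. Test both G proteins without added ligand, with each ligand at saturation, and with the two together. Use Dunnett's test against each half's own baseline. Then take the same treatments into cells with full-length receptor.

Does Gi come back in lipid? Then tell your supervisor that its loss depended on the environment. Is it still missing in lipid and cells? Now you can argue for selectivity. The evidence behind this caution is sparse and the mechanism unsettled, so some selectivity seen in detergent may well survive your test.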